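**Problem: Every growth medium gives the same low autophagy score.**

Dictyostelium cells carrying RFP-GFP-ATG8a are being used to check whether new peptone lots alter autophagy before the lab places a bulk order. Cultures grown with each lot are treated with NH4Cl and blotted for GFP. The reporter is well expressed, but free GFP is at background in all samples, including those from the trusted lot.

**Remedy:** You may be measuring the wrong fragment. Cleavage can leave RFP attached to GFP, putting the product near 54 kDa and leaving 27 kDa empty despite active autophagy.

Reopen the uncropped image, subtract background, and score each lot as RFP-GFP / (RFP-GFP + full-length reporter near 70 kDa). Confirm the fragment with anti-RFP. Support for this pattern is limited to one reporter and treatment, so run an identically treated autophagy-deficient strain alongside, and trust the comparison between lots only if that strain scores lower.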